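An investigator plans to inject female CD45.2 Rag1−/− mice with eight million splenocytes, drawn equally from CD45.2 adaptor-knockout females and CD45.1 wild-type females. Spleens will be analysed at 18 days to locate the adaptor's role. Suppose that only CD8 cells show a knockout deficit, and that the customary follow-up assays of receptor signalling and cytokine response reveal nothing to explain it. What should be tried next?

A reaction against male antigens, a familiar concern in transfers, is excluded because every animal is female.

The weaker point is that two independently bred stocks are being treated as identical apart from one gene and a label. Separate histories leave unrecorded differences, whose effects are then assigned to the one difference on record. Virologists encounter this when a mutant and its supposedly matched repaired control differ by many mutations outside the gene under study.

Here the supposedly matched partner is the CD45.1 donor. In these hosts its CD8 cells can finish two- to tenfold above even wild-type CD45.2 cells, with no accompanying shift in CD4 or B cells. Whether this reflects mild reactivity against the host or another strain difference is unresolved. Further mechanistic assays might thus pursue a defect that does not exist.

The next experiment should establish the baseline, without which CD8 selectivity cannot be credited to the adaptor. Run knockout and wild-type littermate donors in parallel against one CD45.1 preparation, matching recipients, dose and harvest day. For each mouse, take log2 of the harvested CD45.2/CD45.1 ratio divided by the injected ratio. Background alone can give CD8 values of about −1 to −3.3, too variable for a fixed correction. Subtract the concurrent littermate mean, and resume the search for a mechanism only if a deficit remains.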